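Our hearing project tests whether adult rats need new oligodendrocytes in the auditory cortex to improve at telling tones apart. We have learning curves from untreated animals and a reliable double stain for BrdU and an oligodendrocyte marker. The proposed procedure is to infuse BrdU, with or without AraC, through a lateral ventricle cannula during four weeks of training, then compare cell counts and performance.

The auditory cortex lies far out to the side, and its oligodendrocyte precursors largely divide in place. Ventricular drugs mainly affect periventricular progenitors, so assume both compounds miss it. Evidence on their reach is thin, and these steps test it directly.

1. Load pumps with AraC or vehicle only, because infused BrdU may leave even control cortex blank.
2. Give every rat intraperitoneal BrdU daily during infusion, so that blood carries it to the cortex. Within the conventional 50–200 mg/kg, pick the lowest dose giving dependable counts and normal growth. Counts are relative because some divisions escape labeling.
3. Run a validation cohort before training begins, because good labeling does not show that AraC arrived.
4. Count the cortex and the anteroventral periventricular nucleus, which shows whether the infusion works. Compute 1 − (mean AraC count ÷ mean vehicle count) for each.
5. Continue if both drop, and troubleshoot delivery and dose if neither does. If only the nucleus drops, validate cortical infusion or change regions, since normal learning says nothing about cells that were never depleted.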